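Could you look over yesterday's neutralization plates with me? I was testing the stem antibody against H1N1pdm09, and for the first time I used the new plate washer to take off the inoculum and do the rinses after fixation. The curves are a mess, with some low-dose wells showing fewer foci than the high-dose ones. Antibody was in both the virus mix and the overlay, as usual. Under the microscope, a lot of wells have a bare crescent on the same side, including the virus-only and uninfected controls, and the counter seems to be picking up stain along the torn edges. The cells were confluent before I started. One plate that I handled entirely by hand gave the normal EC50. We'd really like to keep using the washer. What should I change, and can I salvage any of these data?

The washer is almost certainly stripping the monolayer. Crescents on the same side, even in uninfected wells, point to a jet or aspiration pin, and your normal manual plate clears the reagents. Lost cells remove real foci while stained edges add false ones, which explains the scrambled curves.

Go back to removing the inoculum by hand, since live cells are most vulnerable, and use the washer only after fixation. Check the plate definition, raise the aspiration pins to leave about 30 to 50 µl in a 96-well plate, and use the slowest dispense aimed at the wall. Turn off bottom washing and crosswise aspiration, adding a rinse to offset the residual volume.

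Test this on spare uninfected plates, washing some columns live and others after fixation, then stain with crystal violet to see which step tears. If fixed cells still lift, give them a full 30 minutes in 4% formaldehyde and check for bent or blocked pins. Then confirm the EC50 against a manual plate.

Keep yesterday's manual result. For the others, you could mask the damage and recount the same intact region in every well, including controls, provided enough foci remain. Treat those estimates as provisional and repeat anything you need to report, because damage during inoculum removal may also have affected infection in the surviving cells.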